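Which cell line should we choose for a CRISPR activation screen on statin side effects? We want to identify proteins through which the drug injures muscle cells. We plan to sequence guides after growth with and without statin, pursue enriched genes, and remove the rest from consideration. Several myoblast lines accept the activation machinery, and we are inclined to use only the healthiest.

Start from what produces a hit. A guide becomes enriched when extra gene product improves growth under the drug in that particular line. Being a target does not guarantee this.

In yeast, additional ferredoxin protects BY4741 from copper but gives W303 no measurable advantage, although partial loss of ferredoxin sensitizes W303. Rescue requires BY4741's Hap1 defect, which possibly acts by making mitochondria more vulnerable. Selecting the host with working Hap1 would lose the target.

Statin-treated myoblasts may or may not share this behavior, but health alone is thin grounds for trusting one line's negatives. Frailty alone is no better, since antioxidant defects erase or reverse ferredoxin rescue.

The design therefore needs two backgrounds. Titrate statin to slow each moderately, and score guides against nontargeting controls and untreated cultures within each line. Before removing a plausible gene, partially repress it with CRISPR interference and look for sensitization at a barely inhibitory dose. Check hits for direct drug effects on the protein, because pathway neighbors can also enrich.

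Choose the healthiest line plus one from a different donor, both with intact antioxidant defenses.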